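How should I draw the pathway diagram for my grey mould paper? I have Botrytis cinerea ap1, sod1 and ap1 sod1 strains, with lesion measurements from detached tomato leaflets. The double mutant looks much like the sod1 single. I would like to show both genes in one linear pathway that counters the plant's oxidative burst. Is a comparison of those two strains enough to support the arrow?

Hold off on the arrow. Detached tomato compresses defects in these mutants, so resemblance there says little about pathway order. Hosts also reveal different things: losing AP1 alone reduces virulence on most tested hosts but not Arabidopsis, yet Arabidopsis can distinguish the double mutant from sod1.

Put the parent, both singles and the double onto attached bean, Nicotiana benthamiana and Arabidopsis, concurrently with tomato. Use ungerminated conidia in three runs, with five plants per host and at least three inoculations per plant and strain. Record how often lesions form, and express droplet-corrected area against the parent's mean by host and run. Fit strain, host and strain × host, including run and plant. Given an interaction, compare double with singles within each host.

Your link to the burst needs its own test. On RBOHD activation-impaired and normal Arabidopsis, calculate mutant/parent, then divide the first ratio by the second. A confidence interval above one supports preferential rescue. Expect only partial recovery.

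Confirm transformant agreement and normal unstressed fitness. These host patterns have little replication, so verify them with your own plants.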